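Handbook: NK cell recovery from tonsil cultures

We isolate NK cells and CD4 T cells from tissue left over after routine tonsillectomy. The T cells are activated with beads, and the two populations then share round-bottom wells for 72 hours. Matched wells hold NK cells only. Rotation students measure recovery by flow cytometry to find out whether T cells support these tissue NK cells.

1. Give every NK preparation a CFSE label before culture. Contact can deposit T cell CD3 on NK cells, and apparently some CD4, making negative gating undercount them.
2. Separate clumps with EDTA, then select live, single CFSE+CD56+ cells, because conjugates also show both lineages.
3. Count CD3-dim and CD4-dim cells as NK cells, since they may be the ones that received help. Reject only staining as strong as on neighbouring T cells.
4. Compare inclusive and CD3-negative counts for each donor, because the extent of transfer in tonsil cultures is uncertain.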